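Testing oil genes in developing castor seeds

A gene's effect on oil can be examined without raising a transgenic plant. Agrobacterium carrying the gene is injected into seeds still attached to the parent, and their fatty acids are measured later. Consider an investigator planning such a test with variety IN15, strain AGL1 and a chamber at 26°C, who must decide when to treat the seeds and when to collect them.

The intuitive schedule is to inject before oil accumulates and harvest once, late, but seeds injected 20–30 days after pollination nearly all abort within 20 days. At about 40 days, losses are half or slightly more. By 50 days they are lower still, but oil synthesis is slowing. A solitary late harvest can also conceal activity, because a trace fatty acid's early rise can disappear, as happens with glycinin-driven LfKCS. Therefore inject at about 40 days, allow for 60% losses, and sample 5, 10 and 20 days afterwards against empty-vector controls of matching age.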